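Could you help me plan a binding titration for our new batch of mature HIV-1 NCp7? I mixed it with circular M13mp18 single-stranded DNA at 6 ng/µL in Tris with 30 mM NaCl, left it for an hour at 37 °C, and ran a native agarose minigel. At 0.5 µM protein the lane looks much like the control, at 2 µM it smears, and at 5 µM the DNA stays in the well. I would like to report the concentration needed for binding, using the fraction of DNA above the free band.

That fraction would report aggregation as though it were binding. A long single strand is a loose coil, and NCp7 can shrink it enough to outweigh the added mass and neutralized charge. Individual bound circles then run ahead of free DNA. Smears and well signal come from a separate, slower fusion of particles, encouraged by your concentrated DNA, low salt, missing magnesium and long incubation.

1. Calculate both concentration and ratio. Nucleotide concentration in µM is about three times the DNA concentration in ng/µL, so you have 18 µM. Your 2 µM lane is already near saturation, at one protein per nine nucleotides.

2. Change the conditions, which matters most. Use 1 ng/µL circles, 100 mM NaCl and 1 mM magnesium at pH 7.4, for 30 minutes at 37 °C.

3. Titrate through saturation with 0, 75, 150, 225, 300, 375, 500 and 750 nM protein. Expect mobility to rise until about 300–375 nM, or one protein per 8–10 nucleotides, with smearing beyond that.

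4. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, and stain afterwards. Note any linear contaminant in the control, since linear strands aggregate more readily.

5. Score both sides of the free band. A faster band indicates binding with compaction, a slower band suggests coating without strong compaction, and a trailing smear or well signal suggests aggregation. Judge an unchanged band against the whole series.

6. Check the assignment by setting up your 2 µM reaction with both partners diluted threefold and sixfold in the new buffer. Dilution should favour the fast band over the smear. Confirm individual compact particles by atomic force microscopy or light scattering.

Report the compaction range and the onset of aggregation separately, each with its DNA concentration and buffer.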